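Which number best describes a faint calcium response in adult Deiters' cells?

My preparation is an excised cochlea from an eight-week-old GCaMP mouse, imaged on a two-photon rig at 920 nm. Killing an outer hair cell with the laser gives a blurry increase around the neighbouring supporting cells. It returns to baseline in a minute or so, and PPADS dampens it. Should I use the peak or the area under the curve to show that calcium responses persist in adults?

Neither will show that yet. Cochlear tissue with no sensor can produce the same minute-long, PPADS-sensitive glow after injury, so timing and pharmacology cannot tell you it is calcium.

Repeat the experiment, including PPADS, in sensor-negative littermates of the same age, holding turn, depth, power, gain and lesion size constant. Use several, because this glow is intermittent and its strength is not well documented. Compare background-subtracted changes from baseline, since ratios exaggerate dim signals. You have evidence for calcium when brightening traces GCaMP-expressing cells and clearly exceeds what those littermates produce.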